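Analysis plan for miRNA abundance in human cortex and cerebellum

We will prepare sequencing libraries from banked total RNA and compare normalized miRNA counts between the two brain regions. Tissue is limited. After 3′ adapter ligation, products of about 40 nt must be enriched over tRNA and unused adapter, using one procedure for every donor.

Gel purification is customary because standard SPRI beads cannot resolve these sizes, but it costs time and material. Beads with adjusted isopropanol give similar miRNA profiles and minimal tRNA.

At 7.5% PEG, we will remove longer RNA at an isopropanol level between its half-recovery point and the product's, provisionally 41%. Fresh beads at 54.5% will then recover product from the supernatant. Because these settings come from DNA, we will first test each RNA size alone in our reagents at 38%, 41% and 44%. If separation is adequate, we will omit gels.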